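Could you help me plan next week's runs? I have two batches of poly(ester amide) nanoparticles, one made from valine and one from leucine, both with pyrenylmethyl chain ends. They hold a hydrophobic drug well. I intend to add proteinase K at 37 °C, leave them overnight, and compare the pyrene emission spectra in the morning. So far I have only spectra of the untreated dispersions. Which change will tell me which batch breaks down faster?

Look for a rise in I_III/I_I, calculated as I(387 nm)/I(376 nm). Despite holding hydrophobic drugs, such particles start near a water-like 0.61, and degradation lifts them to about 0.67–0.69. Confirm the direction for each polymer with a base-hydrolysed sample.

An overnight reading alone cannot rank your batches, because the ratio can peak and then partly fall back. Record each intact baseline, read every few minutes at first, and continue regularly at one temperature until the ratio settles. The batch that peaks sooner degrades faster, although its breakdown is still unfinished at the peak.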